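Dear student,

Skim a description of gene amplification in yeast and you might conclude that, since nicking DNA beside an array adds repeats, two powerful nicks must be best. Yet a powerful nick often does better with a weaker partner. Possibly, breaks arriving together defeat the repair that adds copies. What carries over to other work is that the strongest components need not make the most productive process.

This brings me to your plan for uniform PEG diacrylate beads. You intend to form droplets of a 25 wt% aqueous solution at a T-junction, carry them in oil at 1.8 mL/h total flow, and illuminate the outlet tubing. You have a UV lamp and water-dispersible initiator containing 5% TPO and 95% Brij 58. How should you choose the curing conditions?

You could easily choose whatever sets a test film fastest. But that ranks a component by its solo strength, and the winner may interfere with something else once everything runs together. A heavy powder dose would be your second powerful nick, with droplet break-off at risk in place of repair. The mechanism is quite different: the powder is chiefly surfactant, which probably tips dripping into jetting. You could get firm beads of uselessly mixed sizes.

For your material and junction, this is only a suspicion. With 25 wt% N-acryloyl glycine, however, 0.1 wt% powder can spoil uniformity, and 0.001 wt% is enough for a 20-minute cure. So work downward in tenfold steps to the smallest dose that reliably gels your solution. Keep it concentrated, and allow at least ten times its film gel time, beginning with 0.6 mL of lit tubing for 20 minutes. Then compare bead sizes and FTIR conversion at that dose and a higher one, with flows fixed.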